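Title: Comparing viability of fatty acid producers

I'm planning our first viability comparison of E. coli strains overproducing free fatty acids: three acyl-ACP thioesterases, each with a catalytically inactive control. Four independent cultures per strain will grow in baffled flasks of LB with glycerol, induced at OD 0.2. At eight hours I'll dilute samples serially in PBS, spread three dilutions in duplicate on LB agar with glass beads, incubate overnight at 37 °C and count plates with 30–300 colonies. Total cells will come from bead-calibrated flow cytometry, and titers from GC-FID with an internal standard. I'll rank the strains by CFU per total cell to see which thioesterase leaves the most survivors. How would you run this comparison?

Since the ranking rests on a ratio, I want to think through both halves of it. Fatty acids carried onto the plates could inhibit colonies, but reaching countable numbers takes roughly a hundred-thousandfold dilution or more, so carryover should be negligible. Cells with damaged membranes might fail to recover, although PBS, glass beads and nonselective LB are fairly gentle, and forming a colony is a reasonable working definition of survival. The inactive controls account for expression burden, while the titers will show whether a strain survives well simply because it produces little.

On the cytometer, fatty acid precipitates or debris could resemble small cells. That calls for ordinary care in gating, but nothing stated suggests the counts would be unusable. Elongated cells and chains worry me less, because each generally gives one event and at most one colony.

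But will every cell that can form a colony have done so by morning? Overnight incubation suits healthy E. coli. Fatty acids damage membranes, and injured cells often need a long, variable period of repair before dividing. Different thioesterases release different amounts and chain lengths, so that delay may differ between strains. A strain with many slow survivors could then rank below one with a few quick ones. Replicates would share the bias, and the healthy inactive controls would not reveal it.

I cannot predict the length of the delay, so I would let the plates set the endpoint. I would plate as planned, mark the overnight colonies, then keep all dilutions at room temperature, protected from drying, and mark new colonies daily. I would allow a generous window of at least five days, stopping only when every strain has gone two days without additions. Then I would rank by final CFU per total cell and report time to plateau separately.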